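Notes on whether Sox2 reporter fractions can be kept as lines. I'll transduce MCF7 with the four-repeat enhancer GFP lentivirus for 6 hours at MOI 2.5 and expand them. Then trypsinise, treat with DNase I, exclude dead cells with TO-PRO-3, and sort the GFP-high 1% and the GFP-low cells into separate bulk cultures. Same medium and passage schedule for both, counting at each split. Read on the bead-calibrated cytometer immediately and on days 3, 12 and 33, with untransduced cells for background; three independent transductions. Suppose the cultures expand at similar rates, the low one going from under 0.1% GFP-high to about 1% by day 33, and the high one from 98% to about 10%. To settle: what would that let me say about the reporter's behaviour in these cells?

I'll picture a bright cell going through this. It is trypsinised, waits in suspension, passes through the nozzle and lands in fresh medium. That is stressful, but its GFP turns over far more slowly than the sort takes, so it is still bright at the first reading. Any brief stress response, and the GFP it started with, will be long gone by day 33. By then, its descendants are showing me their own recent reporter activity.

Could they simply have been outgrown by dim cells sorted alongside them? Going from 2% to 90% non-high cells shifts the odds about 440-fold, which needs nearly nine extra doublings. I'd expect roughly 20 to 25 doublings in total, so that is a large advantage. In the low culture, meanwhile, stray bright cells would need to gain more than three doublings on their neighbours. Carry-over therefore requires bright cells to lose badly in one flask and win in the other, in the same medium, while the cultures expand at similar rates. I don't find that credible as the main explanation.

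I also wonder what the cell's provirus experiences. Lentiviral silencing could contribute to the decline, and at MOI 2.5 cells differ in copy number and insertion site, with roughly 8% carrying no vector. But silencing cannot make dim cells bright, and vector-free cells can only dilute the gain. These effects limit what I can infer about Sox2 itself, while leaving the change in reporter output real.

I could therefore say that reporter expression changes in both directions, with both fractions moving towards the original mixture. The low culture has regained about the parental 1%, while the high culture remains about tenfold enriched at day 33. I couldn't keep them as stable high and low lines, so I'd sort afresh and check GFP at use. Claiming that endogenous Sox2 activity or stemness switches too would need separate measurements.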